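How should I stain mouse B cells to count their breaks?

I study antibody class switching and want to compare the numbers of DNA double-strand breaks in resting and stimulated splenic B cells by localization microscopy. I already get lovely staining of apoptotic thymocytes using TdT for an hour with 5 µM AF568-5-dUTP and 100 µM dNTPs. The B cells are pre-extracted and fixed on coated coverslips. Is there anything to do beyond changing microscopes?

Yes, change the nucleotide balance and the incubation time. Your thymocytes contain so much fragmented DNA that labelling a fraction of it looks excellent. That tells you little about whether a lone break will be seen. Your mix has twenty natural nucleotides for every fluorescent one, and TdT probably adds the natural ones far more quickly too. Some ends would be extended yet remain dark.

Raise the dye-dUTP to 50 µM, cut the dNTPs to 10 µM and incubate for about 12 hours at 37 °C. Use roughly 4 µL of kit TdT per 100 µL of reaction buffer on each coverslip, inside a light-tight box with wet tissue. Afterwards, rinse three times with PBS and block for 30 minutes before adding antibodies.

The best dNTP level is not settled, so begin with 10 µM in total. Vary that and the time on equally damaged B cells until background-subtracted counts stop climbing, making sure a minus-TdT sample stays quiet. Also check overlap with Ku or MRE11 against randomized positions, because stimulated cells divide and replication sites give signal even without added damage.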